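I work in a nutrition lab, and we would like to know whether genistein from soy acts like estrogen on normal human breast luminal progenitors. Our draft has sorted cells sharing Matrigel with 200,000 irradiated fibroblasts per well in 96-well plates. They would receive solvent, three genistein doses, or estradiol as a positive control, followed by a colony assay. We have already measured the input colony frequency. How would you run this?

Your draft could make an active compound look inert. Fibroblasts push up progenitor frequency even in solvent wells, so estradiol itself may barely register where it would otherwise give about a doubling.

Use 50,000 progenitors per gel and no fibroblasts, since crowded progenitors can maintain themselves. Keep gel and medium free of phenol red. Establish for a week with 100 µg/mL bovine pituitary extract, then treat for a week without it. Run solvent, each genistein dose and 10 nM estradiol, all with and without 500 nM fulvestrant. Replate every arm on feeders and compare colonies per epithelial cell plated. A gain that fulvestrant removes, with viability intact, supports estrogen-like action.

This behavior is not seen uniformly across labs, so first confirm that solvent holds near input and estradiol exceeds it. Otherwise a negative genistein result means little.

Also profile PGR, GREB1, H19 and ESR1 together at 24 hours, with an optional day-seven sample. Estradiol ordinarily induces PGR, but a culture can be responsive while PGR and TFF1 stay level.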